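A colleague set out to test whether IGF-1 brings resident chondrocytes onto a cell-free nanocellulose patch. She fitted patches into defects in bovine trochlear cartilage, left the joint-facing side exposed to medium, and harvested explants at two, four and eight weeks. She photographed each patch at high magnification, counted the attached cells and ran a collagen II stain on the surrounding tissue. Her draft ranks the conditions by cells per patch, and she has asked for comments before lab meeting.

The articular surface spent up to eight weeks in medium, yet the photographs show only the patch. That is long enough for the lamina splendens, the thin outermost layer, to peel away, apparently freeing chondrocytes that then spread onto implants. Her ranking may reflect tissue breakdown, and if IGF-1 protects the matrix, it could rank low for that very reason.

The essential revision is to read cartilage and patch together. She should use blinded vertical sections showing the full articular surface, adding freshly fixed explants to reveal damage from preparation. A smooth surface earns 0, loss of the lamina splendens 1, moderate superficial erosion 2, and complete surface loss 3. Her collagen II stain cannot do this job because, like proteoglycan staining, it can persist in delaminating tissue.

Each of those sections also needs a patch score, where 0 means no cells, 1 means one to four, 2 means five to nineteen, and 3 means confluence. She should preserve the actual counts for intermediate cases and log cells spreading over the cartilage. Interior cells belong in their own column, though pores of 2–5 µm will probably admit no chondrocytes in either condition.

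With each explant contributing once, she should graph both measures by condition and harvest. She should then compare similarly eroded explants from the same harvest, keeping the unadjusted comparison beside it because treatment can change erosion. If the conditions share hardly any grades, the draft must say that attraction cannot be distinguished from release.

Higher counts with greater damage point toward release. Lower counts with less damage point toward protection, with attraction still possible. Higher counts without greater damage make the best case for recruitment, allowing for proliferation.

Scanning electron microscopy should follow to check for delamination and emerging cells. Any mention of repair needs collagen I staining, as emigrants may become fibroblast-like.

The evidence is correlational and inconsistent across laboratories, and matching has not been validated. She should estimate the relationship herself using several animals.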